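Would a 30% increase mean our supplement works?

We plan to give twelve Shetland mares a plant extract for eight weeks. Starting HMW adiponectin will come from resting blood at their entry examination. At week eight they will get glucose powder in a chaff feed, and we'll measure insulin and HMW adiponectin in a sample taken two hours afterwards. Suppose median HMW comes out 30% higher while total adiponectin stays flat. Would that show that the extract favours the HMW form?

No. You could get that exact pattern from an extract that does nothing. During an in-feed glucose test, median HMW adiponectin in horses and ponies combined climbs by roughly 20–50% by two hours, with no detectable movement in total adiponectin. Your starting sample would be resting and your final one post-meal, so a 30% gain fits comfortably within what timing alone produces. Small pony mares are also the kind of animal in which the rise tends to be larger.

Subtracting an allowance would not rescue the result, because animals vary and about one in three doesn't rise. With only those two samples, you would have to report that the supplement effect and the sampling effect cannot be separated.

Since you haven't started, change the collection. At entry and at week eight, take away hay and concentrates for three hours and then bleed the mares before they eat. Use those tubes for HMW and the HMW-to-total ratio, keep the later tube for insulin, and assess the change between the two resting values.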